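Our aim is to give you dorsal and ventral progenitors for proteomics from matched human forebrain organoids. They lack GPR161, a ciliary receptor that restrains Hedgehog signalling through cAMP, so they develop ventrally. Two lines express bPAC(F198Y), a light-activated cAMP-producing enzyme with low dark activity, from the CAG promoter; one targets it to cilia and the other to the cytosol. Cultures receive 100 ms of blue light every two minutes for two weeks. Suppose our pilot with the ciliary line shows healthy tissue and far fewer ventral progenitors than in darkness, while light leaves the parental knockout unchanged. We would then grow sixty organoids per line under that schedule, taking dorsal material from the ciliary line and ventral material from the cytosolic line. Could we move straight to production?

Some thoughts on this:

Your pilot would settle two concerns reasonably well. Healthy tissue and an unchanged parental knockout argue against blue light itself causing the shift. Poor light penetration or CAG silencing could leave unresponsive patches, but a large fall in ventral progenitors would show that enough cells respond. Dark activity is also unlikely to matter, since the unlit ciliary organoids remain ventral.

What the pilot leaves untested is whether the cytosolic line stays ventral under illumination. That requires cAMP made in the cell body to stay away from the machinery controlling Hedgehog signalling, yet the ciliary base is open to small molecules. Even at a slow diffusion rate of 30 square micrometres per second, cAMP covers five micrometres in under a second. The enzyme remains active for seconds after each flash, and you will deliver about ten thousand flashes. Phosphodiesterases may contain a small rise, but a strongly expressed cyclase could repeatedly outrun them. The cytosol is also thousands of times larger than the cilium, so it can readily fill that compartment, whereas cAMP escaping from a cilium is diluted away.

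Once cAMP activates protein kinase A in the cilium or at its base, GLI processing shifts towards the repressor form regardless of where the cAMP originated. Your cytosolic organoids could therefore become dorsal or mixed as well. Selective ciliary signalling is possible at the right dose, but nothing here shows that your schedule delivers that dose. You would risk spending sixty organoids on a ventral sample that is not ventral.

I would not move straight to production with that allocation. I cannot say the cytosolic line will convert, but the risk is substantial and avoidable. Take dorsal material from the illuminated ciliary line and ventral material from the same line kept dark, which also removes clonal differences. Before scaling up, confirm that the illuminated pilot tissue expresses PAX6 and EMX1 alongside FOXG1, because losing ventral markers does not by itself establish dorsal forebrain identity.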